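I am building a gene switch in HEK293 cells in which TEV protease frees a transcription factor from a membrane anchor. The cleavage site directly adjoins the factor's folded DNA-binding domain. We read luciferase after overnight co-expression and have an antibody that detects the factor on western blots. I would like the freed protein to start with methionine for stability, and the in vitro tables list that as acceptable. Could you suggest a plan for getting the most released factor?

Retain glycine after the cut and insert a charged spacer of roughly ten residues before the DNA-binding domain. Sites abutting a fold can remain largely intact overnight in cells, and methionine can then nearly shut off release, even though the tables allow it.

Blot the designs with and without the spacer at an equal, subsaturating protease dose. Estimate cleavage as released/(released + full-length), and check total signal against a loading control for product loss. Luciferase alone cannot establish completeness. The spacer's benefit is unproven for your factor, so also confirm that it still activates transcription.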